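A cell biologist naturally assumes that a fading TUNEL stain means that DNA breaks have been repaired. In mouse eggs recovering without microtubules, though, the stain fades while damage remains, probably because disorganised chromosomes shut out the labelling enzyme. A test that needs no such access exposes the error. Probes generally report reachable targets, and miss the rest.

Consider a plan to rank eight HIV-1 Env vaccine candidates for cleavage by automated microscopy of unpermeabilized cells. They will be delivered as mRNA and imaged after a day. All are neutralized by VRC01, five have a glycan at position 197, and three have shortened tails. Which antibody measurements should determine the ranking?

These targets differ in what surrounds a likely probe site, so a ranking based there may follow access and penalize the most enclosed. VRC01 would take the enzyme's role, with the glycan obstructing the CD4 binding site. In flow cytometry, an abundant, cleaved Env can barely stain with VRC01 although it is neutralized, making its VRC01/F105 ratio misleadingly low. The same should be suspected in images, where it could eliminate good candidates.

Base the ranking on other measurements. Obtain expression from 2G12 and PGT121, then normalize mock-subtracted PGT151 and non-neutralizing F105 to it separately. Include cleaved and uncleaved controls, and favour strong PGT151 with weak F105. A parallel VRC01 well provides the check: shielding should appear as dim VRC01 beside bright expression markers.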